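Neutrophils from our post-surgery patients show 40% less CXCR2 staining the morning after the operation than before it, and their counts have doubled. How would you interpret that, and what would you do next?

This most likely reflects the normal response to surgery, with marrow release and demargination raising counts while CXCR2 falls. It doesn't by itself establish impaired migration. I would consider three contributors:

1. Receptor downregulation is likeliest, because CXCL8 and related chemokines drive internalization, and activation can cause shedding. Expect lower CXCR2 even on mature cells, often with higher CD11b and lower CD62L.

2. Newly released immature neutrophils express less CXCR2 and can pull down the average. Add CD10 and CD16, then compare CXCR2 within the mature CD10-positive, CD16-high gate. If the difference disappears, the changed mixture explains it.

3. Processing delays or limiting antibody could exaggerate the drop. Stain whole blood within an hour, with matched cell numbers, anticoagulant and temperature, and confirm that doubling the antibody changes nothing.

Start with your existing histograms, since a whole-peak shift favors downregulation and a new dim shoulder suggests immature cells. Then run the expanded panel before surgery and on days one and three to five, recording perioperative dexamethasone, which also raises counts. Freeze plasma for CXCL8 and G-CSF.

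To test whether the drop matters, compare chemotaxis toward CXCL1, which depends mainly on CXCR2, with fMLF as a control. A selective CXCL1 defect would support a functional loss of CXCR2.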